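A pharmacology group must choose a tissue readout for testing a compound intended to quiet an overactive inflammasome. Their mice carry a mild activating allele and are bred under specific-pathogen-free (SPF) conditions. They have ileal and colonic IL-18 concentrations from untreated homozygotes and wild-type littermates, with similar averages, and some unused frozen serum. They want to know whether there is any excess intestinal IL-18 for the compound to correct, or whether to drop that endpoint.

Most people would subtract the wild-type mean from the mutant mean, find almost nothing, and drop the endpoint. Consider, however, how those means arise.

Let b be the small microbe-independent baseline, M the commensal contribution, and d the mutation's contribution without microbes. Let k describe how much of d still shows when commensals are driving the same pathway.

| Housing | Wild type | Mutant | Difference |
|---|---|---|---|
| SPF | b + M | b + M + kd | kd |
| Germ-free | b | b + d | d |

M is large, so its scatter can bury kd, especially if k is small. Littermate matching balances M but leaves it in place. Removing the microbes sets M to zero, letting d stand against almost nothing. The procedure follows from this.

1. Assay the stored serum, where raised IL-18 would support investing several months.
2. Have heterozygous embryos transferred into germ-free foster mothers, then intercross the offspring. Keep the litters in isolators, checking sterility by culture and 16S PCR.
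3. Form age- and sex-matched groups for all four combinations, sized from pilot variance.
4. Collect serum and snap-freeze flushed, weighed, whole ileum and colon.
5. Assay everything together, normalize to tissue weight, and blot each mouse separately.
6. For each segment, estimate both differences and test the interaction, d − kd. Verify that wild-type IL-18 drops steeply without microbes.
7. Require more cleaved 18 kDa IL-18 in mutants, since immunoassays may also count precursor.

If an excess emerges, keep the endpoint and test the compound under the housing that reveals it. The fraction corrected is (vehicle mutant − treated mutant) / (vehicle mutant − vehicle wild type).

This model is a likely explanation drawn from one line, so let the four groups check it. An allele that needs microbial ligands may show nothing germ-free, and extra cleavage alone does not demonstrate disease.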